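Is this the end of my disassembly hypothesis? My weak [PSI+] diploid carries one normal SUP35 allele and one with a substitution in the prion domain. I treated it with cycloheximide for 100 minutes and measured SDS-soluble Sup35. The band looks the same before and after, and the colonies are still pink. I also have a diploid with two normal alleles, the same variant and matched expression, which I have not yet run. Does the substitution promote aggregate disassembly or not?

Best answer: The usual test asks whether soluble protein rises once synthesis stops, but that assumes it would otherwise stay level. In weak [PSI+], aggregates keep consuming monomer and the soluble pool falls. Your unchanged band could represent enough release to offset that entire fall.

Run the other diploid alongside your mutant, with five or more cultures each. Take a starting sample, then give half of each culture cycloheximide and half cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. At 100 minutes, calculate R = soluble after / soluble before.

You need two statistically supported differences. With cycloheximide alone, the mutant's R must exceed the wild-type R, and guanidine must bring the mutant's R down again. That returning decline shows that the monomer can still be captured, which argues against a mutant that simply fails to join aggregates. Compare it with guanidine's effect on wild type.

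Pink colonies do not settle the matter, because this signature can occur without a color change. A positive result is indirect evidence of enhanced release and does not establish net clearance.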